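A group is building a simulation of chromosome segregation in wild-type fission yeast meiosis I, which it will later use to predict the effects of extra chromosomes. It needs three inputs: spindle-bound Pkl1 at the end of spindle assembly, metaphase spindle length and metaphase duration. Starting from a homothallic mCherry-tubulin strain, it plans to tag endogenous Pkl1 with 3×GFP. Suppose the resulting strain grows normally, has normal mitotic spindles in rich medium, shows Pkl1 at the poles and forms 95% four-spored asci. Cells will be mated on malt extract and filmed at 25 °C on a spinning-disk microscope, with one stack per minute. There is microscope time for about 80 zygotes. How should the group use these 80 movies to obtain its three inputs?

The three inputs are meant to describe wild-type cells, but only one of them needs the tag. Spindle length and metaphase duration both come from the red tubulin channel, so we should ask whether the tagged strain is the right place to measure them.

Green spots at the poles tell us that the fusion protein gets there, but a partly disabled motor could glow just as brightly. Normal growth says little, because fission yeast grows well without Pkl1. Normal mitotic spindles are more reassuring, yet meiosis I happens in starved cells with a different chromosome arrangement and potentially a different balance of motors. A spindle could also be somewhat too long, or several minutes late, and still deliver four spores. The tag may be harmless, but these checks would miss the very shifts that would bias the simulation.

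Now consider the green signal itself. It includes free nuclear Pkl1, cellular autofluorescence and any leakage from mCherry. Subtracting nearby nuclear background handles the first, while cells without GFP reveal the other two. The parent strain is therefore useful twice over.

Other worries are smaller. One stack per minute should resolve a metaphase lasting many minutes. Bleaching should be modest with gentle exposure, since Pkl1 is measured early. Labeled tubulin could have its own effects, but some spindle marker is unavoidable. Halving the sample widens standard errors by about 40%, which is tolerable, whereas no number of movies averages away a biased strain.

I would film about 40 tagged zygotes and 40 from the mCherry-tubulin parent, interleaved under identical settings. Take length and duration from the parent, and background-corrected Pkl1 intensity from the tagged strain, in relative units. As the one check, compare length and duration between strains, and treat the Pkl1 value as provisional if they differ appreciably. I cannot say that the tag will disturb meiosis, but I am confident that this split is worth its cost.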